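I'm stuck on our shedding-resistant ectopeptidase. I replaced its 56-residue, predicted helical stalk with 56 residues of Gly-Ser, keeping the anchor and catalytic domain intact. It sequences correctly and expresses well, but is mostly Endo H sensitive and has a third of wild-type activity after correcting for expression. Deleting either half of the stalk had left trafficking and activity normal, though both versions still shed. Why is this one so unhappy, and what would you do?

Most likely, the Gly-Ser stretch is too long and is compromising folding or assembly, so the ER retains the protein. Matching residue count doesn't match length: a helix spans about 1.5 Å per residue, while a flexible chain coils but can reach 3.5 Å. Your deletions suggest that neither half contains a unique essential sequence, though both kept 28 residues of predicted helix.

I'd consider these causes, in order:

1. The linker is the wrong length. Compare about 4, 16 and 30 residues of Gly-Ser with your 56. I'd favour 30, but the optimum is hard to predict and very short linkers can fail too. Judge whether you need the native stalk from the best performer.

2. The stalk helps the enzyme dimerise. Many ectopeptidases need this for export and activity, and either half might suffice. Compare wild type, both deletions and the replacement by blue native PAGE or crosslinking. If dimers are lost, try a parallel dimeric coiled coil.

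3. The catalytic domain needs a structured neighbour to fold or stay clear of the membrane. Suspect this if no length rescues and wild type is monomeric, or if the replacement dimerises but is unusually protease sensitive. Use a helical spacer and retain about ten native residues beside the domain.

4. High expression is overwhelming a marginal folder. Try a fivefold lower DNA dose and 24 hours at 30 °C, then repeat the Endo H digest.

The low activity may simply reflect a small, healthy mature pool. Measure activity on intact cells and normalise to surface protein by biotinylation or flow. A normal value means you mainly have a maturation problem.

Build the length series first. If it fails or still sheds, I'd return to a half deletion and make smaller changes. Since both still shed, there are either several cleavage sites or a sheddase that cuts at a set distance from the membrane, as ADAM10 and ADAM17 often do. That makes single substitutions a poor bet. In parallel, try shortening the stalk to about 10 to 15 residues, replacing only the membrane-proximal 10 to 15 with Gly-Ser, and swapping in a helical stalk from an unshed relative.

Score medium against lysate, with and without PMA, and require normal surface delivery, because a retained protein will look falsely shedding resistant. If none works, wild type plus a metalloprotease inhibitor can serve for short experiments, provided it blocks shedding and spares your peptidase.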